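No band, no curli: that is the hasty reading of a blot for this bacterial fibre in gut tissue, and it can be wrong. The single acid treatment that dismantles curli from cultures can leave tissue curli stranded at the top of the gel, possibly because debris protects it from the acid.

A protein chemist might similarly decide that two cysteines cannot bond because days in peroxide scarcely join them. Yet buried pairs can bond once copper is added as a catalyst. The surrounding protein probably fends off peroxide alone. Each mistake comes from trusting a treatment proven on exposed material to work on sheltered material.

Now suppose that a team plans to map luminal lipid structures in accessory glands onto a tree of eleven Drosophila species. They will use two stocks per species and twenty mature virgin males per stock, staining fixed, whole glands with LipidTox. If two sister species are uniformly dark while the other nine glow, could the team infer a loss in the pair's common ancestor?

The secretion is sheltered too, with the gland wall in place of debris or folded protein, and dye in place of acid or peroxide. Here the obstacle is known to occur: a fixed gland can exclude dye in one species while its relatives stain beautifully. The sisters might simply share a tight wall. Nine positives vouch only for the reagents and microscope.

Both species should be coded as unknown, and no loss inferred. Unlike the chemical fixes above, the remedy is mechanical, since solvents and detergents can remove lipid. The team should puncture further glands, restain with LipidTox at 1:50 for an hour, and image the retained contents near the opening. Stained structures there mean "present". "Absent" requires that exposed contents stay dark, that a second dye such as LysoTracker Deep Red agrees, and that label-free imaging shows nothing like the structures of the other nine.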